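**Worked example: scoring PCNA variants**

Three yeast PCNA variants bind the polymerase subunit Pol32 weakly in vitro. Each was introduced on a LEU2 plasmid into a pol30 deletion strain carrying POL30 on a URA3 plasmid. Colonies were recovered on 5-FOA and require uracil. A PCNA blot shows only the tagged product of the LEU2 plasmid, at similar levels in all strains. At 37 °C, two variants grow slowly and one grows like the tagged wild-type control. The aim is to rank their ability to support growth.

Begin by asking which forms of the protein the cells contain. In a host with a temperature-sensitive allele, the inactivated product may stay behind and occupy the partner, so that a weak binder seems worse than it is despite equal expression. For a protein that assembles with itself, as PCNA does, resident subunits may also make a faulty variant seem sound. Laboratories disagree about these effects, and anyone using such a host should check by repeating the assay with the resident protein removed.

Here the chromosomal gene is deleted, the covering plasmid has been lost, and the blot shows a single product. Each variant is the cell's only PCNA, so the ordinary analysis applies.

1. Take at least three independent isolates of each strain, including the tagged wild type, so that one unusual clone cannot set the ranking.
2. Grow them to exponential phase in the same medium and dilute them to equal density.
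3. Follow growth at 30 °C and 37 °C, keeping a wild-type control in every run.
4. Plot the natural logarithm of blank-corrected optical density against time. The slope of the straight portion is the growth rate.
5. Divide each rate by the wild-type rate at the same temperature. Rank the variants by this ratio and show the spread among isolates.

Reproducibly slow growth can be assigned to the variants themselves. If it appears only at 37 °C, describe it as heat sensitivity. The variant that grows normally is sufficient for growth under these conditions, despite its weak binding in vitro.

As with any substitution, growth alone does not establish which molecular contact is responsible, since PCNA has many partners. The ranking itself, however, can be reported directly from these strains.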